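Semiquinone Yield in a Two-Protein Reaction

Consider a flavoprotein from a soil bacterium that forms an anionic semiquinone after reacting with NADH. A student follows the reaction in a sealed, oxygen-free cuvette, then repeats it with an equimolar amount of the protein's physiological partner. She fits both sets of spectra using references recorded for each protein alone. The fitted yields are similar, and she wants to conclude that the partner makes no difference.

Count the radicals by electron paramagnetic resonance (EPR) in matched frozen endpoints with and without partner, comparing double integrals with spin standards under identical, nonsaturating conditions. Binding can dim a semiquinone while increasing its yield, so free-protein references may conceal a real gain.

To measure the dimming, mix preformed semiquinone anaerobically with partner, without extra reductant, and compare against the dilution-corrected sum of their spectra. Exclude partner reduction optically and radical loss by EPR. Evidence is limited to one protein pair, and the fit stands if spectra are additive in all relevant redox states.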